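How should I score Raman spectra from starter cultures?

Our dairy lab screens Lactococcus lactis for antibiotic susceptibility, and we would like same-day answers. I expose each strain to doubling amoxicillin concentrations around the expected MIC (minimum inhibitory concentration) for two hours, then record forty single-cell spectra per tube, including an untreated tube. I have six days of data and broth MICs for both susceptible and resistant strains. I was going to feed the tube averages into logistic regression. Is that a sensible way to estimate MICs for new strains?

Your doses sit around the MIC, which is where cells in one tube may disagree most awkwardly. In E. coli, amoxicillin can raise nucleic-acid bands and lower protein bands in some cells, do the opposite in others, and leave the rest apparently untouched. If, say, 30% moved each way by equal amounts, most cells would have responded, yet the average would look untreated. Logistic regression on single cells would struggle too, because one flat boundary cannot cut both tails away from the middle.

Keep the cells separate until the final decision.

1. Correct the background, retain 650–1750 cm⁻¹ and normalise each spectrum.

2. Calculate d = x − mean(controls) for all cells, untreated ones included, using controls of the same strain and day.

3. Run principal component analysis on these differences and inspect histograms of the leading scores. Look for two tails and extra variance near 783, 1240, 1483 and 1574 cm⁻¹ (nucleic acids) and 1125 and 1443 cm⁻¹ (protein). Retain both tails.

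4. Label untreated susceptible cells "no effect" and susceptible cells at inhibitory doses "effect", even if some look normal. Save lower doses and resistant strains for testing.

5. Fit a support vector machine to the full differences with K(d,d′) = exp(−γ‖d−d′‖²). Tune γ and the cost inside the training folds only.

6. Classify each new treated cell and take the tube's majority. Start with eleven treated cells and eleven controls, then subsample both groups to see how many you need.

7. Read the MIC where the majority turns to "effect", expecting wavering just below it. For categorical calls, "effect" at the susceptible breakpoint means susceptible, and "no effect" at the resistant breakpoint means resistant.

The evidence is narrow and comes from E. coli, so Lactococcus may differ. Hold out whole days and strains, confirm that resistant strains vote "no effect" below their MICs, and run your averaging model on identical folds. If your cells move only one way, averaging may be enough.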